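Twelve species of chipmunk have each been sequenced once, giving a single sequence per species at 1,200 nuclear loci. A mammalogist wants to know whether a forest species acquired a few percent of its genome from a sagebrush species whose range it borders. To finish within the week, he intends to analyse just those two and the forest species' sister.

A hasty triplet result could present a model-dependent verdict as settled. Gene trees reflect every exchange in their ancestry, so the fitted introgression probability φ can absorb omitted history, and single sequences constrain population sizes poorly. Support may therefore shift with either species or events, and both must be varied.

Run bpp on triplets, about five species and all twelve, fitting the larger sets with and without major gene flow elsewhere. Under a uniform prior, compute B ≈ 0.01/Posterior(φ<0.01). Claim introgression only if B exceeds 100 throughout. Since no set is proven right, disagreement means unresolved.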